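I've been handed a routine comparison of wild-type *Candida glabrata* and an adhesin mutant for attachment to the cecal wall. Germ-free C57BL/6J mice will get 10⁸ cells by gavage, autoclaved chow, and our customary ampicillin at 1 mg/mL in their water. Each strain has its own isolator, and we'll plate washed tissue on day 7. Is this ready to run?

Yeast passing between groups is the obvious worry, but separate isolators deal with that.

Then there's the drug. Anything that suppresses an organism's rivals can also conceal its weakness against them. In conventional mice, ampicillin could make a poor competitor look fit, so there I'd pilot plain water first. This dose can persist untreated for three weeks at about 10³ CFU/g of cecum, though that rests on one facility and needs checking locally, since other labs see clearance within days.

For ampicillin to hide a defect that way, however, there must be bacteria for it to remove. These mice are germ-free, so neither strain meets bacterial competition with or without it. I'll run the protocol as written, ampicillin included.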